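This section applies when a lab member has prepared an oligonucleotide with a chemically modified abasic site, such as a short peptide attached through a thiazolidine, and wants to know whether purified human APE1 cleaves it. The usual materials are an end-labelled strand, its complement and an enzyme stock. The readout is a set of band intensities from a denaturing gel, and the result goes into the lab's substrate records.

1. Always prepare two buffers. The first is 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and the second is 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Supplement each with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. This step matters most, because a peptide-thiazolidine can withstand micromolar APE1 in the first yet yield to 20 nM in the second, mainly owing to the lower magnesium.

2. Total the EDTA contributed by all stocks and correct for it, because very little will sequester 0.1 mM magnesium.

3. Anneal last, using 60 fmol of 5′-labelled strand and 200 fmol of complement per 10 µl for ten minutes at 4°C. Duplex formation hastens reversion to AP sites.

4. Cover 0.1 to about 600 nM APE1 at 30°C, with samples at 0, 5, 10, 20, 30 and 40 minutes. Once the rate stops rising, typically at 10–20 nM, lengthen the incubation, since further enzyme will not help.

5. Include low-magnesium buffer without enzyme, and APE1 with 10 mM EDTA in place of magnesium, to reveal loss unrelated to incision. Add AP and lesion-free duplexes to check activity and specificity.

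6. After 20% urea-PAGE, divide the adduct signal by the lane total. Product is unreliable because AP contaminant generates the same band. The slope of ln(fraction remaining) against time is −k, and the half-life is 0.693/k. Fit distinct phases individually.

7. Repeat with 3′-labelled DNA. Direct incision gives an adduct-bearing fragment slower than the AP product, which exonuclease pausing would not.

8. Enter "substrate" if loss exceeds the controls and that fragment appears. Enter "resistant" only if prolonged incubation with excess enzyme fails in both buffers while the AP control is cut. Always name the buffer.

These concentrations are guides drawn from one short peptide and sequence, so rely on your own titration. They do not establish cleavage of intact protein crosslinks or cellular repair.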